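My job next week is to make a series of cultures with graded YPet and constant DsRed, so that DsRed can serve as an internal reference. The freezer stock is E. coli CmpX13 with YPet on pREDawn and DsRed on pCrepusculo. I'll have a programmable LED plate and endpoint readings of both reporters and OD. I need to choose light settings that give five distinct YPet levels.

Most people would fix the blue, step up the red and divide YPet by DsRed. But my reference would move. With pREDawn present, DsRed per OD is lower without red than with it, so the ratio would understate YPet induction. Nothing in the circuit design warns of this, and dividing by OD doesn't remove it.

I need pREDusk, the version with no inverter. Alongside pCrepusculo, each reporter then answers only to its own color. My series will run backward, with the most YPet at zero red, and the top level will be around sevenfold lower. I'll check that five levels still stand clear of background. Blue stays moderate, because very strong blue may trigger either red circuit.

Before picking settings, I'll read both reporters over a red-by-blue grid from zero to my maxima, using 624 nm and 463 nm pulsed together for 20 seconds on and 180 off. DsRed must be flat along the red axis.

I'd keep pREDawn only if it passed in triplicate, and I don't need red activation anyway. I'm ordering pREDusk.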